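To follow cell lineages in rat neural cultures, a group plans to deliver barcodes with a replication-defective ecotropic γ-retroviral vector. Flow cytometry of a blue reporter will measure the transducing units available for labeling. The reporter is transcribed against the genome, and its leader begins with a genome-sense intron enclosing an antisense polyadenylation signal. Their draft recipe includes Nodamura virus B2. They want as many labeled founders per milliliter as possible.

Each labeled founder requires a functional particle. Model titer as T = P × S, where P is packaging output and S is the fraction surviving the double-stranded RNA response. B2 raises S but may lower P. Early termination within the intron already brings S near one, leaving only the downside. Therefore, delete B2 from the recipe.

The packaging explanation is unproven, so verify the loss in three or more DNA-matched pairs. If T remains small, investigate rival splice sites or, after any change to VSV-G, spliced particles transducing the producers.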